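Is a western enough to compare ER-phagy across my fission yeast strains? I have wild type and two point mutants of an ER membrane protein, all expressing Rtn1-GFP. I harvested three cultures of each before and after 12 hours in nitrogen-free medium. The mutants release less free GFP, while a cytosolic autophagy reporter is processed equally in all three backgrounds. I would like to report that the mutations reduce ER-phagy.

Calculate free GFP / (free GFP + full-length Rtn1-GFP) for every lane, and compare how much it rises on starvation in each strain. The western suits this question.

That fraction depends on both arrival in the vacuole and digestion there, so it misleads when digestion differs between samples. The case to remember is ranking DTT against starvation. DTT can suppress vacuolar proteolysis and leave delivered reporter intact, which calls for a readout independent of cleavage.

Your strains all received the same starvation treatment, with no DTT. Their equal processing of the cytosolic reporter also indicates that bulk autophagy and vacuolar digestion are comparable. You have no need to build fusion mutants or count structures by electron microscopy.

Use unsaturated exposures and subtract local background from both bands. For each culture, subtract its starting fraction from its 12-hour fraction, then plot the three independent increases for each genotype. If the mutants consistently show a smaller increase, report that they reduce starvation-induced ER-phagy, and show the cytosolic reporter alongside.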